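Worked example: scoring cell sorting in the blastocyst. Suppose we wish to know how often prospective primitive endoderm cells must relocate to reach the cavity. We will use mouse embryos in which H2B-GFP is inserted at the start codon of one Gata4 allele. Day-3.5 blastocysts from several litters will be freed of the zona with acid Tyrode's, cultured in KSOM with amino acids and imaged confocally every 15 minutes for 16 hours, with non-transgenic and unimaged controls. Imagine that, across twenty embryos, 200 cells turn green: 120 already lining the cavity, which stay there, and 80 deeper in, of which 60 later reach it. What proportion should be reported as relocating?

Report that 30% of the reporter-positive cells relocated to the cavity, or 60 out of 200. Another 120 (60%) were already there when they turned green, and 20 (10%) had not arrived by the end of imaging. Among the 180 cells that finished at the cavity, one third had relocated. The figure of 75%, or 60 out of 80, applies only to cells that started deep.

We might wonder whether green fluorescence identifies the right cells, since H2B-GFP is long-lived and can outlast GATA4 protein. That would matter if we were timing when the gene switches off. Here we identify cells as they switch it on and then follow their positions, so a persistent nuclear label is useful. The reporter is driven by the endogenous locus, and the outcome fits the expected identity: 90% of labelled cells end up where primitive endoderm forms. Even if all 20 remaining deep cells had expressed Gata4 only transiently, excluding them would merely move the estimate from 30% to 33%.

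GFP also takes some time to become visible, so movement is counted from first detectable fluorescence, which is how the measurement should be described. Imaging every 15 minutes is frequent enough to follow sorting that takes hours.

The result is that 30% of cells turning on the Gata4 reporter subsequently moved to the cavity, while most first appeared already in place.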